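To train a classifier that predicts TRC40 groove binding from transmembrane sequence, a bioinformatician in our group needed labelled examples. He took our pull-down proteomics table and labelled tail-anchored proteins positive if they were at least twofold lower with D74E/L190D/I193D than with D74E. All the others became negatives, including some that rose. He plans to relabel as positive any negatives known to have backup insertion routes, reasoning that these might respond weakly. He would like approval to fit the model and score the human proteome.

Each ratio in this table arises from a protein binding two different surfaces, a hydrophobic groove and a groove with a negative patch. The second can still hold some clients. Golgins with a central transmembrane histidine stay bound or become enriched, so these labels could teach the model that a feature of real clients signals nonbinding.

Fix the labels before fitting. Normalize each protein to bait, require enrichment over empty vector, and inspect changes in both directions. Mark retained proteins as unresolved and flag central histidines. Blot borderline cases, because even Stx5 can shift only about twofold by mass spectrometry.

Then test the unresolved proteins with D74E/L190K/I193K. Label those lost with lysines as probable charge-sensitive groove binders. Put those retained by both mutants in a separate class, since they may bind another way.

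Drop the relabelling based on backup routes. Sec61β has alternatives and still needs the groove for trapping.

The histidine pattern rests on a few related golgins and is untested for lysine or arginine. Mutate the residue in representative proteins before trusting predictions based on it.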